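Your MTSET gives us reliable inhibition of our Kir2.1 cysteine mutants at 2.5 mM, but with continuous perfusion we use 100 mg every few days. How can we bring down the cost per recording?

Stop perfusing it continuously, and dilute only what each application needs. MTSET hydrolyses with a half-life of roughly ten minutes at pH 7.5, so much of yours probably expires in the reservoir.

Make a 250 mM stock in ice-cold water and freeze single-use 10 µL aliquots at −80 °C. Each gives 1 mL at 2.5 mM, or about 140 applications per 100 mg. Dilute immediately before use and deliver through a local pipe at 100 to 200 µL/min, or stop the flow in a small chamber if you only need endpoints.

Try 0.5 mM too. It takes up to five times longer, so it suits mutants that react within seconds, provided you reach the same plateau before rundown matters. Time it on a slower mutant as well, since dilution may cost little time if a slow conformational change limits the rate. Keep the powder desiccated at −20 °C and warm the vial before opening.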